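Axons of fruit fly memory neurons can glow normally with a calcium indicator after days of expressing a foreign sodium channel, although the cells barely fire. Slow voltage swings probably admit the calcium that spikes once did.

A blot of annexin A2 from cultured cells deceives similarly. The protein still appears clipped when the protease plasmin is inhibited, because another enzyme makes a fragment of nearly equal size. Either signal has more than one source.

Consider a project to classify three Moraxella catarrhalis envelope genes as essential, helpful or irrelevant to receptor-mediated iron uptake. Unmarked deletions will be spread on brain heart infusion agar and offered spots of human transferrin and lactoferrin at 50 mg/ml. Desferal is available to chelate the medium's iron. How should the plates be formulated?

Growth, too, is an outcome with several possible origins, and an unnoticed one makes the disabled one seem minor. Iron probably leaves transferrin and enters through other transporters, much as calcium enters without spikes. An essential gene could be classed as irrelevant.

Lawn suppression is therefore the wrong criterion: at 20 µg/ml Desferal, cells without the transferrin receptor TbpA grow fully at the spot. Across 10–50 µg/ml, find where each protein's receptor-null mutant fails while wild type prospers, typically 30–50 for transferrin and 20–50 for lactoferrin. Test all deletions at both limits. Failure only at the top suggests a helper, as with the transporter CopB.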